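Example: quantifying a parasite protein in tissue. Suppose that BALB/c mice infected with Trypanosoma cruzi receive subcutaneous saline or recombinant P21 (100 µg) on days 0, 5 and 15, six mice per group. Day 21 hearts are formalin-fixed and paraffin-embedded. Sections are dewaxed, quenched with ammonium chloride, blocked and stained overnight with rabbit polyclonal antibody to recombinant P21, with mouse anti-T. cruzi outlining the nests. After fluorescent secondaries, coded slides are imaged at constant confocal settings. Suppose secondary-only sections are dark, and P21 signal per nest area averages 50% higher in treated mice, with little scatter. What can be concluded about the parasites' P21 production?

The antibody cannot distinguish injected P21 from parasite-made P21, so the first question is whether the treatment itself could supply the extra signal. Dark secondary-only sections do not address this, because residual recombinant protein would be detected through the primary antibody.

To explain the result, however, injected protein would have to reach the nests in an amount equal to about half their native P21. The last dose was given under the skin six days before collection. A soluble protein of roughly 21 kDa should be largely filtered by the kidneys or degraded over hours to a day or two. Any remainder would have to reach the heart, enter infected cells and persist around the amastigotes, although endocytosed protein usually goes to lysosomes. Binding to host cells might retain traces, but these would tend to appear along vessels and cell surfaces, including outside the nests. Carryover is therefore an unlikely explanation, and uninfected tissue on the same slides offers a convenient check.

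The second question concerns the denominator. Dividing by nest area accounts for differences in the number and size of nests, but tighter packing could raise the signal without changing P21 per parasite. That would require about 50% more amastigotes per unit area. Since amastigotes are normally already crowded within nests, such a shift is unlikely and should be visible in the anti-T. cruzi channel.

The reasonable conclusion is that treatment increases parasite-associated P21 in cardiac nests, with about 50% more immunofluorescence per unit area at day 21. This supports increased production by the parasites. Because staining measures accumulated protein, the figure is not a synthesis rate, and it does not establish whether recombinant P21 acts directly on the parasites or through the host response.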